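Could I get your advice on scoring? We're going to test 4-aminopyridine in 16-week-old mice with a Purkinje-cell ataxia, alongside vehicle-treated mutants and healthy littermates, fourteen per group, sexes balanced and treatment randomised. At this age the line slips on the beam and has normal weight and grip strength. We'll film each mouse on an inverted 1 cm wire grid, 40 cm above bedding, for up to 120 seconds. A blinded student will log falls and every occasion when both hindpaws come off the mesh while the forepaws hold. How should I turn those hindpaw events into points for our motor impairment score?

The conversion depends on what a mouse is doing when its hindpaws leave the mesh. Weakness or heavy body weight would be the usual reasons for losing hold, but your line is normal on both counts, so neither should separate the groups. Visibility is also manageable, since both hindpaws hanging free is easy to see on film and your student is blinded.

Time on the grid matters more. A mouse that falls at fifteen seconds has little chance to accumulate events, while one that lasts two minutes has plenty, so raw counts could make the worst animals look best. Dividing by hanging time would largely fix that, provided each event really were a failure.

That is the part I doubt. Healthy mice climbing upside down often release their hindpaws, hang or swing from their forepaws, and then reattach as they turn and explore. Recovering from that position takes coordination. An ataxic mouse with normal strength may instead stay still and cling with all four feet, logging nothing. Your definition captures deliberate releases and true slips alike, so healthy littermates could earn the most impairment points. The drug adds to the ambiguity, because if 4-aminopyridine restores confident climbing, events could rise and a benefit would read as harm. If it makes the animals less active, they could appear improved. Neither blinding nor a rate per second resolves that.

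I would give these events no points. Keep logging them, and report them separately as a descriptive rate for each of the three groups, alongside latency to fall, which may well sit at the 120-second ceiling. Base the impairment score on beam slips per crossing, where you already know this line is abnormal at sixteen weeks and which direction means improvement. I can't be sure the hindpaw counts would run backwards in your colony, but the risk is substantial, and I am confident that they are too ambiguous to add into a score of drug efficacy.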